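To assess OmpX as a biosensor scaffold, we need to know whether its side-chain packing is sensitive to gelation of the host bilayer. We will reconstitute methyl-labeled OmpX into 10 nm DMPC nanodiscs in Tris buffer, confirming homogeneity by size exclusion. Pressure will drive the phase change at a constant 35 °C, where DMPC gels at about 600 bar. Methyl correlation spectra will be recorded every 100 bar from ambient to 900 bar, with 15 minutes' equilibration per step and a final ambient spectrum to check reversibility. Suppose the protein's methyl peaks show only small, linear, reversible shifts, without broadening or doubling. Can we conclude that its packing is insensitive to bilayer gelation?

Small, linear, reversible shifts are what we expect from ordinary compression of a folded protein. To read them as insensitivity, we need the lipids around OmpX to have actually gelled during the series.

We can clear several concerns quickly. Tris has a small ionization volume, so its pH barely moves with pressure. Fifteen minutes should dissipate compression heating, and the final spectrum checks for lasting damage. Methyl isotope labels scarcely perturb packing, and many aliphatic side chains in a membrane barrel face the lipid, where we want reporters.

Now we draw the disc. Its belt keeps the bilayer soluble, but also constrains the lipids. A 10 nm particle leaves a patch about 8 nm across, or 50 square nanometers. Subtracting OmpX gives us roughly 70 lipids per leaflet, in a ring only three or four molecules wide. Most therefore touch either belt or barrel and cannot pack as they would in bulk DMPC. Such discs can still order, but the transition is broadened and shifted, and fewer lipids take part. Any detergent left from reconstitution could suppress it further, and size exclusion tells us nothing about phase.

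Does our range leave enough margin? Taking 600 bar to raise the transition from 24 to 35 °C, the extra 300 bar buys us only five or six degrees, comparable to the broadening we might expect. We could thus be sampling gradual, incomplete ordering. A protein that faithfully followed it in fast exchange could give nearly linear shifts with no broadening or doubling, just like an indifferent one.

So we cannot conclude insensitivity from these spectra alone, because the risk of a false negative is real. We should record the lipid acyl-chain proton signals in the same sample at each pressure, and draw that conclusion only if they show a clear, largely completed transition across which the protein's methyls stay linear.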